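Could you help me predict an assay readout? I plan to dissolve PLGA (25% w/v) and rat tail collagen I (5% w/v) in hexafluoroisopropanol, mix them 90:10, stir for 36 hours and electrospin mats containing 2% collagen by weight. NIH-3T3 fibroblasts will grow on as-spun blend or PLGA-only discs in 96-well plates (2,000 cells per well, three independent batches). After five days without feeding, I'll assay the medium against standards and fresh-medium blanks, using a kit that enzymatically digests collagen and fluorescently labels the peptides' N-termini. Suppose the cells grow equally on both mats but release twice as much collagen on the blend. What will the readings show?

With equal cell numbers and twice the secretion, you would expect the blend wells to read twice as high after blank subtraction. That requires the cells to be the only source of added collagen, though, and the kit will also digest and label any rat tail collagen that leaves the mat. Some will leave, because 36 hours in hexafluoroisopropanol largely unfolds collagen into a gelatin-like material, which dissolves at 37 °C unless crosslinked.

Would it be enough to matter? A disc weighing roughly 1 mg holds about 20 µg of collagen. Your 2,000 cells, growing to a few tens of thousands and secreting perhaps a few picograms each per day, might release roughly 0.1–1 µg in five days. Even if PLGA trapped 90% of the blended collagen, the escaping 2 µg would exceed the cells' output. With no prewash or feeding, it all stays in the well. It also appears only in the blend group, and fresh-medium blanks cannot subtract it.

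To separate the sources, incubate cell-free discs from each batch for the same five days. Since subtracting a large background is noisy, and cells may alter leaching, also measure new synthesis directly, for example with a mouse procollagen I propeptide assay.

As planned, the blend will probably read well over twice the PLGA value, with much or most of its signal coming from the scaffold, and the true doubling will not be recoverable.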